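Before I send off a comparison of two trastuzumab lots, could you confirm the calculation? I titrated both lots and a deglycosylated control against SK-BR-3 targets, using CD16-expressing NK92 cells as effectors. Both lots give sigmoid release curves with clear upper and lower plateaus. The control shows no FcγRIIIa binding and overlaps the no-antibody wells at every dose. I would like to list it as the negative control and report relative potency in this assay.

The usual first move is to accept the flat control, subtract background and compare the fitted curves, and that is right here. Deglycosylated antibody becomes a doubtful negative when its inactivity in binding or cell-line assays is carried over to primary CD56+ cells, which are sensitive enough to reveal substantial killing at high doses. Your effectors are NK92 cells, and the control matches their baseline throughout the range you are reporting.

Convert the readings with 100 × (sample − spontaneous release)/(maximum − spontaneous release), then subtract the lysis in wells containing effectors and targets alone. The control wells would give the same answer within noise.

Fit a four-parameter logistic curve to each lot. Provided the slopes and plateaus agree within your normal acceptance limits, divide the reference EC50 by the test EC50 to obtain relative potency. Report its confidence interval and the ratio of maximum lysis. You can describe the deglycosylated antibody as inactive with these effectors over the tested concentrations, and send the comparison without further experiments.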